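To learn which assemblies of the protein p53 carry DNA, one can fix them lightly and size them on a cold detergent gel. I'd have expected the DNA to fall off, since the fixative barely reacts with it. Yet enough stays to be seen, whether bonded or trapped nobody knows.

I also read about locating ubiquitin, a small protein tag, by mass spectrometry. Its link to cysteine is reputedly too fragile, but with plentiful material and no reducing agent, enough outlasts boiling and digestion to be identified. Both measurements succeed on whatever is left over.

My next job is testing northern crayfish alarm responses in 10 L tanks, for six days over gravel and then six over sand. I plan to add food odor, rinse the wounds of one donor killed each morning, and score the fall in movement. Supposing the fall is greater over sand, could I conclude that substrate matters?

I'm replacing my source daily only because I assume that its signal won't keep. But a strong signal can suffer losses and still register, as the DNA and ubiquitin do. Here the feared treatment is freezing, and the detector is a crayfish. My workaround gives each substrate different donors, so I could mistake donor differences for a substrate effect.

The analogy can't supply a shelf life. As it happens, this rinse can still alarm crayfish after about a month at −20°C, for unknown reasons, so daily killing may be needless. I'll pool 100 mL from each of three donors, including both sexes, filter it, and immediately freeze daily aliquots. Each gets diluted tenfold after thawing and used within 3.5 hours, at 20 mL per tank. Other labs' results are mixed, so I'll test the batch against water first, then alternate substrates with water controls throughout.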